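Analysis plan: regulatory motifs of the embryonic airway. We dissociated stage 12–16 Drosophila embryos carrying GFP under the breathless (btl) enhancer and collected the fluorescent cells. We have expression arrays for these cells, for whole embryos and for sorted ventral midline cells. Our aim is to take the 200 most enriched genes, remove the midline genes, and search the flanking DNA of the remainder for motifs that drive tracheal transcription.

The gene set must be validated before any motif search. Beyond trachea and midline, btl labels amnioserosa, lateral ectoderm and endoderm. Their genes survive the midline filter, so a convincing motif could belong to an amnioserosa programme.

1. We will image our construct at high gain throughout embryos of every collected stage and list all fluorescent tissues.
2. We will sort a pilot at several gate stringencies and measure sorted-to-embryo qPCR ratios for trachealess, a marker of each other labelled tissue, and mesodermal twist. Persistent twist suggests carryover, which tighter gates may reduce.
3. If off-target markers rise as much as trachealess, which may gain only about twofold, we will validate another enhancer or two labels overlapping only in trachea, and sort again.
4. If sorting again is impossible, we will treat the arrays as a reporter-positive candidate list. Only genes confirmed as tracheal by in situ annotation or our own staining will enter the search.

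Without that confirmation, we will not attribute any motif to tracheal regulation.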